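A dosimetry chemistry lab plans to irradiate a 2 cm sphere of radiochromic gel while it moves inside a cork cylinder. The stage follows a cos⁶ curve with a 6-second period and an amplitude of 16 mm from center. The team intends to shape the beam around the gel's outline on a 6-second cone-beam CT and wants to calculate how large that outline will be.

For diameter d and amplitude A, the gel sweeps πd³/6 + πd²A/2, about 14 cc. However, gantry angle advances with time, so brief visits yield few views. Cos⁶ motion concentrates views at the resting end, leaving distant positions too faint to outline.

The outline consequently collapses, and does so abruptly. Expect the whole path through 10 mm amplitude, but only about 1.2 × πd³/6, here 5 cc, from 15 mm. Shape the beam from a 4DCT maximum intensity projection instead. These limits are unverified for gel in cork, so check with a 60-second scan.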